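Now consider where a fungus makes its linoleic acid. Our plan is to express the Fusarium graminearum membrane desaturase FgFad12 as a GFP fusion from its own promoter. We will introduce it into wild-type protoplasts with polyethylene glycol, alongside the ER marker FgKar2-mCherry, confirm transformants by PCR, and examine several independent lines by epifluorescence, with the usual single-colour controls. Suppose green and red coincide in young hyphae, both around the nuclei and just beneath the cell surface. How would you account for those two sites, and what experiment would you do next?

Kar2 resides in the lumen of the endoplasmic reticulum, which in fungi includes both the nuclear envelope and a peripheral network lying close to the plasma membrane. One continuous organelle can therefore give rings around nuclei and a signal beneath the cell surface. This suits a Δ12 desaturase, which acts on oleate in membrane phospholipids and receives electrons from cytochrome b5 in the ER.

Epifluorescence cannot resolve cortical ER from the plasma membrane itself. However, the peripheral green signal coincides with a luminal ER marker, and the single-colour controls exclude bleed-through. A substantial plasma membrane pool should give a smooth green outline continuing through gaps in the red, so there is no need to propose one here.

The other concern is that GFP might impair the enzyme, particularly since misfolded membrane proteins are often retained in the ER. For this to make the location wrong, the untagged enzyme would have to work elsewhere, which is unlikely given its substrate and electron supply. The native promoter and agreement among independent lines also make an overexpression artefact less likely. The tag could still reduce activity without changing location, and the wild-type background would conceal that because the native enzyme remains present.

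The two sites are best read as perinuclear ER and cortical ER, making the ER the likely site of linoleic acid synthesis. The next experiment is to delete FgFAD12 and complement the mutant with the same GFP fusion, comparing wild type, deletion and complemented strains by gas chromatography of fatty acid methyl esters after growth on medium without added fatty acids. The deletion should accumulate oleic acid and lose most or all of its linoleic and downstream linolenic acid. Restoration of that profile and of any growth defect, with the same fluorescence pattern, would show that the protein being imaged is a working desaturase.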